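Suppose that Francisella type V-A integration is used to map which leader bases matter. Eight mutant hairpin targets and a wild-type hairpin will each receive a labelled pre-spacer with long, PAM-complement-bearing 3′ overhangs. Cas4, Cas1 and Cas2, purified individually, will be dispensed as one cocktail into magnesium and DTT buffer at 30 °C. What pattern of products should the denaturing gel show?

The comparison concerns the last stage of a reaction, but all the samples depend on a shared preparatory stage. Delivering the enzymes together lets those of one stage interfere with those of the other. When preparation is blocked, good and bad targets become indistinguishable.

In this case, preparation means removal of excess overhang by Cas4. Cas1, an activator of Cas4 in some type I systems, shuts it off when these separately purified proteins are combined. The reason may be protein binding or shielding of the DNA. Expect no detectable integration in any lane, including the wild type. The mutants' blank lanes would be no evidence that their altered bases are essential.

To obtain a map, expose the pre-spacer to Cas4 before it meets Cas1. Incubate about 10 nM DNA with about 5 µM Cas4 for 30 minutes at 18 °C, refining the dose and time until shortened DNA persists. Divide this among the targets, each at 150 nM, and add 1 µM Cas1 and 5–10 µM Cas2 for 30 minutes at 30 °C. If a single enzyme addition is required, use a co-expressed, co-purified complex.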